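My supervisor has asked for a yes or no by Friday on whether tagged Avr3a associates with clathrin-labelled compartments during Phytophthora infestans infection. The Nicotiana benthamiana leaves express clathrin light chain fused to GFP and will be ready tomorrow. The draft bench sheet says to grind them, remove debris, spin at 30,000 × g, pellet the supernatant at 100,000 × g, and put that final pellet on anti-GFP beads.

Rushing through that sheet could give me a false no. The first pellet is where most capturable effector should be, likely because clathrin stays attached to bigger endosomal compartments in plants. I will resuspend that 30,000 × g pellet without detergent and make it my main pull-down, running the final pellet alongside. Both inputs may look convincing, so I will judge only eluates from matched leaf amounts, by total Avr3a and Avr3a over captured bait. The advantage has never been firmly quantified, so that comparison is my check.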